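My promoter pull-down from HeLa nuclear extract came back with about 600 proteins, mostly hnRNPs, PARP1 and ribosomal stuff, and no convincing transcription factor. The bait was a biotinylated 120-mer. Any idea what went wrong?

Most likely nothing failed technically. That is the usual background on naked DNA, and it can easily bury a scarce transcription factor. I'd address these in order:

1. Too little competition. Preincubate 0.5 to 1 mg extract with about 50 µg/mL poly(dI-dC), preclear on beads, and wash four times in 150 mM salt with 0.1% NP-40.
2. No quantitative comparison. If you ran only the bait, repeat against a site mutant in triplicate and rank by enrichment. Even good pull-downs contain hundreds of proteins, and the real factor may appear in the control too.
3. Bait design. A 120-mer offers plenty of nonspecific sites, so trim to 30 to 40 bp around the functional element if you know it. PARP1 binds DNA ends, and excess unbiotinylated, unrelated duplex helps divert it.
4. RNA and single-stranded bait. These recruit ribosomal proteins and hnRNPs. Try RNase A, anneal with a slight excess of the unbiotinylated strand, and check the duplex on a native gel. Avoid Benzonase before capture, since it destroys the bait.

Before buying more mass spec, blot input, unbound and eluate for a factor known to bind your promoter, or for Sp1 using a GC-box bait. Absence from the input implicates extraction, while failure to capture implicates the bait or buffer. If that control works but your factor stays hidden, enrich it on heparin first, following the activity by gel shift. If a mutation abolishes that shift, you can also try putting the mutant-bead supernatant on fresh wild-type beads and the wild-type-bead supernatant on fresh mutant beads, which preclears both samples and depletes the factor from the control.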